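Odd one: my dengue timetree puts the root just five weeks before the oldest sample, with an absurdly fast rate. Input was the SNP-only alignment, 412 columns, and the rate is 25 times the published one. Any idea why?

The SNP-only alignment is almost certainly inflating the rate. A dengue genome is about 10,700 bases, and 10,700 divided by 412 is 26, almost exactly your excess. The root needs its own check, because rescaling all branches equally would change the rate but leave the dates alone.

1. Rebuild the tree from the full alignment, including constant sites, and date that. If you only have SNPs, supply constant-site counts with -fconst in IQ-TREE and the true length with --sequence-length in TreeTime. Expect roughly 0.0006 to 0.001 substitutions per site per year.
2. If the root stays too recent, inspect the root-to-tip plot for bad rooting or a misdated early sample. Check date formats, root with a close outgroup from the same serotype, prune it and retain that root during dating (--keep-root in TreeTime). Without an outgroup, let LSD, treedater or BactDating estimate the root together with the dates, since TreeTime's default regression rooting can misplace it even when the plot looks good.
3. If the plot is flat or sampling covers only a few months, the data may not support a rate estimate. Use the published rate with some uncertainty, but only on the corrected tree.

If the rate comes right and the root holds, five weeks may be real for a single outbreak sampled from its start. It would be implausible if your earliest samples already differ by dozens of SNPs, since dengue gains only about 6 to 11 per genome per year.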